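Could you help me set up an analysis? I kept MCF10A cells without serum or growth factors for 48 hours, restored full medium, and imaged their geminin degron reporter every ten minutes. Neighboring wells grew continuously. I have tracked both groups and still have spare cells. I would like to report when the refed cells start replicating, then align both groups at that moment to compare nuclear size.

The usual choice is to align on reporter onset, but that would catch your refed cells about an hour too early. Onset marks APC/C-Cdh1 inactivation. It roughly matches the start of replication in cycling MCF10A cells, whereas detectable synthesis comes later in the first cycle after starvation. You would be comparing nuclei at different stages.

Give each condition its own offset. Find onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) near the sustained rise. Film your spare cells under both conditions, and while many are entering S phase, pulse EdU for 10–15 minutes and fix immediately. Match nuclei to traces and group them by time since onset in 20–30 minute bins, aiming for over 50 cells each. The delay, d, is where median EdU rises and stays above reporter-low G1 cells. It should be near zero in your continuously growing wells.

Measure nuclear size at t0 + d, and report entry as t0 + d − release time. The one-hour estimate rests on limited evidence, so confirm your value across replicates.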